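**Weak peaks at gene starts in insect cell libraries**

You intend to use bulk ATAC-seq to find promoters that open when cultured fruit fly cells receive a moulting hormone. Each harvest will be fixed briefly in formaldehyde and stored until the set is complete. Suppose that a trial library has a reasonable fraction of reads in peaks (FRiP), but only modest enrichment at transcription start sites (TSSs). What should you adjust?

**Look first at the tagmentation temperature.** The standard 37 °C comes from native nuclei, which lose TSS enrichment at 55 °C. Lightly fixed human B cells instead gain about 1.5-fold at 55 °C, recovering part of what fixation costs, while yielding more mitochondrial reads. Their FRiP hardly moves, so an acceptable FRiP does not show that the temperature is right. For fly cells, take 55 °C as a starting point to check.

**Action.** Divide one fixed harvest into replicate reactions of about 20,000 nuclei. Tagment for 30 minutes, half at 37 °C and half at 55 °C. Reverse crosslinks with SDS and proteinase K for 15 hours at 65 °C, finish the libraries, and sequence about 1 million reads each. Compare TSS enrichment, mitochondrial fraction and FRiP, calculating FRiP on one shared peak set.

The result to look for is higher TSS enrichment with steady FRiP and a mitochondrial share you can afford. On seeing it, process the whole hormone experiment at 55 °C.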